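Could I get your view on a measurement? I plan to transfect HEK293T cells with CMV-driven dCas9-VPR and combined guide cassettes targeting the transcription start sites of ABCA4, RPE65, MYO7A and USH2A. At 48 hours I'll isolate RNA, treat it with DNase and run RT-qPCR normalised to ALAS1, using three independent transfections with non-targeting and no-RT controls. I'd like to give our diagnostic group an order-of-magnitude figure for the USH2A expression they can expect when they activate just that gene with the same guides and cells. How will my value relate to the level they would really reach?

Let's follow one transfected cell. It takes up many plasmid copies, and over the first day dCas9-VPR accumulates and loads whichever guides it meets. Our USH2A guides share that protein with three other sets, so competition could weaken activation. With equal loading, they get about a quarter of the pool. But the cell has only a few USH2A promoter copies, and CMV-driven expression in HEK293T should supply loaded complexes in large excess. Even if output fell in direct proportion to guide share, we would lose about fourfold, and near promoter saturation we would lose much less. A tenfold gap would need strongly unequal loading or a steep response, and nothing here suggests either.

Once the promoter fires, polymerase has about 800 kb to cross, which takes roughly four to seven hours. By 48 hours there has been ample time to finish transcripts, and the cell still holds plasmid and activator, so we lyse it while activation continues. The other three genes encode a transporter, an enzyme and a motor, none an obvious regulator of USH2A transcription.

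Our remaining concern is the denominator. A control cell makes very little USH2A RNA, so fold induction can swing widely with a baseline near the detection limit. Expression relative to ALAS1 will transfer better.

We should therefore expect your value to give the right order of magnitude, with their single-gene level similar or modestly higher, roughly within two- to threefold. Give them the USH2A to ALAS1 ratio at 48 hours, specifying the amplicon and transfection conditions.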